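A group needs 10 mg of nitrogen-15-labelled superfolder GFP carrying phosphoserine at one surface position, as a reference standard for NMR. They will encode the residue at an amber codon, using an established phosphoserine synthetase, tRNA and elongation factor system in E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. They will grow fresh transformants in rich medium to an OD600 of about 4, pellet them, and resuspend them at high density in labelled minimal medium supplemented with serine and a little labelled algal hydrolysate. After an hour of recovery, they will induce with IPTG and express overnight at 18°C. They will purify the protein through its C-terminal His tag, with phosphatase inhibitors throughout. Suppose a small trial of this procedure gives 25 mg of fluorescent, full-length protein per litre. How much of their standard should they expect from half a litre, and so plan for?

Half a litre at 25 mg per litre gives 12.5 mg, provided aeration holds up in the larger culture. To supply 10 mg of standard, at least 80 percent of that protein must carry phosphoserine, even before any further purification losses. What does the trial tell me about that fraction?

Fluorescence and recovery through a C-terminal tag show that ribosomes passed the amber codon and that the protein folded. However, this strain lacks release factor 1, so a ribosome waiting at that codon is not efficiently terminated. If phosphoseryl-tRNA is scarce, a near-cognate tRNA can insert glutamine, tyrosine or another ordinary residue. At a surface position, the product would be just as fluorescent and would purify just as well.

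Scarcity is plausible here. Deleting serB lets phosphoserine accumulate, but the serine that the cells consequently need inhibits SerA, the first enzyme in the pathway that makes it. The system's performance in rich medium therefore need not survive the transfer to supplemented minimal medium. Phosphate could also be removed inside the cells overnight, long before the purification inhibitors arrive. Either route leaves unphosphorylated protein counted in the 25 mg. If half were modified, the batch would contain about 6 mg of standard, mixed with close relatives that would give extra NMR peaks.

Isotope dilution worries me less. The medium exchange and recovery precede induction, so most nitrogen should be labelled, although unlabelled serine would weaken the serine and glycine signals in particular.

I would expect half a litre to fall short, and would provisionally budget for only a few milligrams of usable standard. That is a judgement, since the trial sets only a ceiling of 12.5 mg and the true amount could be far lower. Before committing more isotope, they should measure the phosphorylated fraction of the existing trial protein on a Phos-tag gel and confirm its identity by intact mass. That fraction should set the culture volume, allowing for losses in separating the phosphorylated form.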